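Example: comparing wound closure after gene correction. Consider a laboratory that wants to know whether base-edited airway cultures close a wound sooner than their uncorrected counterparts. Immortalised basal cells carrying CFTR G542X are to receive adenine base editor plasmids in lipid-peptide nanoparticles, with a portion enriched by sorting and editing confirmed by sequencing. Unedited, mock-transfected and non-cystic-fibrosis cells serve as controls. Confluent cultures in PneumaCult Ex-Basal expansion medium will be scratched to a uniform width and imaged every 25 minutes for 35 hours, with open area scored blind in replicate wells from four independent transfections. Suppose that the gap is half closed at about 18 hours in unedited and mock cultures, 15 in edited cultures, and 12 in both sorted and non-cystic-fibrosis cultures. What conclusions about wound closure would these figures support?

Let's line up the half-closure times: 18 hours for unedited and mock, 15 for edited, and 12 for sorted and non-CF cultures. With equal starting widths, we get average closure rates about 1.2 and 1.5 times the uncorrected rate.

We might worry about proliferation, since cells in expansion medium can divide appreciably within 18 hours. That could account for some of the difference, and it would matter if we claimed faster migration. But we are asking whether the wound closes sooner, and division is a legitimate part of closure.

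Could handling explain it? Mock cultures match unedited ones, so transfection alone has little effect. Sorting might select vigorous cells, but the unsorted edited cultures already improve, and enrichment moves them further in the expected direction. Selection is therefore an unlikely explanation for the overall pattern.

Provided the differences hold across the four transfections, we can conclude that editing speeds wound closure in these cultures. It brings half closure forward by about three hours, or six after enrichment, matching the non-CF cultures on this measure. The graded response supports CFTR correction as the cause, while leaving open how much comes from migration and how much from division.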